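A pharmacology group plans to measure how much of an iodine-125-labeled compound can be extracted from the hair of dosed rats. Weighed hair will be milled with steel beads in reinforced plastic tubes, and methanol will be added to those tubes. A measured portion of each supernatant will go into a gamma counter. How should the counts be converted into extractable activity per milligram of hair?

The net count rate R equals the extract's activity A multiplied by the fraction counted, f, and the counting efficiency, e. For hair mass m, the desired quantity is therefore A/m = R/(fem).

In untargeted LC-MS, extraction in the milling tube adds contaminant signals, so hair powder is first transferred and weighed. Here the detector counts radiation, and nonradioactive compounds from plastic or beads add no term to R. Transferring would merely reduce m. Extract in the milling tube as planned, subtract the counter background, and calculate R/(fem) with the original hair mass.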